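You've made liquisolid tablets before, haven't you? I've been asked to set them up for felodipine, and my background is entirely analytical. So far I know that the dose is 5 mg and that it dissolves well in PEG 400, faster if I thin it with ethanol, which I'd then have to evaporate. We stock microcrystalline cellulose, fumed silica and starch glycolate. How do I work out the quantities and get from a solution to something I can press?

I haven't made them myself, but the method is straightforward: absorb the solution into cellulose, then coat it with silica until it flows. Skip the ethanol if warming and stirring will dissolve the drug.

Liquid weight is the dose divided by its weight fraction in solution. Divide that by the load factor (liquid per weight of cellulose, about 0.2 to start) to get the cellulose, and use one part silica to 20 of cellulose.

Assuming a 10% w/w solution, each tablet needs 5 mg felodipine, 45 mg PEG, 250 mg cellulose, 12.5 mg silica and 17 mg starch glycolate. Get some magnesium stearate and add 2.5 mg, making 332 mg. For 200 tablets:

1. Dissolve 1 g felodipine in 9 g PEG at 40 to 50 °C, protected from light. Check that it stays clear overnight at room temperature.
2. Add it dropwise to 50 g cellulose in a mortar, mixing gently. Wipe out the beaker with some of the powder to recover the full dose.
3. Spread it out for ten minutes to absorb.
4. Blend in 2.5 g silica and pass through a roughly 0.7 mm sieve.
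5. Mix in 3.4 g starch glycolate for five minutes, then 0.5 g stearate for two.
6. Press on 10 mm tooling, aiming for 40 to 60 N hardness. Raise the force gradually, since too much squeezes liquid out.

Look for a Carr's index below about 25, friability below 1% and disintegration within five minutes, then check content uniformity and dissolution against a plain drug blend.

If flow is poor, increase silica towards one part in ten. If tablets are soft or greasy, lower the load factor to 0.15 or use a stronger solution. Ethanol is worthwhile if the liquid won't spread evenly, but dry it off at 40 °C in a solvent-rated oven before adding silica, and check residues by GC.

Confirm that immediate release is intended, because marketed felodipine is extended release.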